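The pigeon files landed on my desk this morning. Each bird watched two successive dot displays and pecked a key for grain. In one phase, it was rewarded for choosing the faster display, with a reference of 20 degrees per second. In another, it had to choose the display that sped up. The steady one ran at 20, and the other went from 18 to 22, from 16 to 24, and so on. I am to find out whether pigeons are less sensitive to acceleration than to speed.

What would earn a bird its grain? It could simply choose whichever display finished faster. On a 16 to 24 trial, that means telling 24 from 20, a fraction of 0.20. Scoring the entire jump would turn the same feat into 0.40, and dividing by 16 would make it 0.50. My arithmetic would have given the pigeon a deficit.

So I'll fit each bird's accuracy against d = final speed − 20 for the acceleration phase and Δ = test speed − 20 for the other, take both at 75% correct, and plot d/20 next to Δ/20. The entire jump can go in a labelled secondary table.

Then I want d/Δ for each bird, with a confidence interval. Assuming independent, equal Gaussian noise on each speed estimate, comparing finishes predicts 1, and comparing the changes within the displays predicts 0.71. A ratio reliably above 1 would suggest a real cost. A ratio near 1 won't prove what the birds attend to. For that, I'd propose sessions with base speeds varied enough between displays to make the finishes useless.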